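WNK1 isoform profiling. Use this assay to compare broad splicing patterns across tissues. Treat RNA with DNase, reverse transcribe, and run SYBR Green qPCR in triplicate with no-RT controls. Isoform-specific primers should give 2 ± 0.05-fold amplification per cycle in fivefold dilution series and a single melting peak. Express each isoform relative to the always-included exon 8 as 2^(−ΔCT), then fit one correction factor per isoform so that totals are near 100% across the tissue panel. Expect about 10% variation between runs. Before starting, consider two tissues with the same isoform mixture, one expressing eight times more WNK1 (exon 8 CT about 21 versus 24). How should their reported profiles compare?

Your readout is the cycle at which double-stranded product gives a set fluorescence. Eight times more WNK1 brings both exon 8 and each isoform forward by about three cycles, so overall expression cancels in ΔCT. Fixed differences in amplicon brightness or threshold affect both tissues equally, as does a single correction factor per isoform.

The part that does not cancel exactly is unequal amplification efficiency, because that error depends on template amount and a fixed factor cannot remove it. What matters, though, is the three-cycle separation between tissues, since the error from the preceding cycles is shared. At the extremes of your tolerance, an eightfold difference takes 3.11 cycles at 1.95-fold amplification and 2.90 cycles at 2.05-fold. The mismatch of about 0.22 cycles gives a relative error of roughly 16%, so an isoform reported at 30% in one tissue could read about 35% in the other. Most primer pairs will be better matched, giving errors of a few percent, within your 10% run variation. A spurious twofold difference would require a whole cycle.

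SYBR Green also responds to primer dimers and products from genomic DNA, which could make a rare or absent isoform look proportionally larger in the low-expressing tissue. However, an isoform at 10% should appear around CT 27 there, and one at 1% around CT 31. With DNase treatment, clean no-RT wells and a single melting peak, background is unlikely to affect the main isoforms. Only trace species near the limit of the dilution series deserve caution.

The two tissues should therefore report essentially the same profile, with the same dominant isoforms and no eightfold shift in their proportions. Expect relative discrepancies of around 10%, somewhat more for the worst-matched primers or rarest isoforms, and do not interpret those as splicing differences. The assay is suitable as written for comparing broad patterns.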